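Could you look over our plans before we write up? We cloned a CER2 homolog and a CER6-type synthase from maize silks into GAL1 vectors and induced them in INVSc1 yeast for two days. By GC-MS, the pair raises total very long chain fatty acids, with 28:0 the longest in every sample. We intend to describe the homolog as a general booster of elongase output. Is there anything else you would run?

Repeat the experiment with both genes driven by GPD, in selective glucose, for 72 hours. With maize proteins, two days of galactose induction can make a partner that extends chains look like a simple booster. More replicates under GAL1 would not resolve that. Make all three changes at once, as nobody has established which one counts.

Use high-copy plasmids at 30°C, and keep INVSc1, since it is diploid and its elongase is intact. Avoid switching to an ELO3 deletion haploid for a cleaner background, because extension can fail there even when the genes are expressed.

Grow triplicates of the pair, each gene alone and empty vectors. Inject dilute standards of 30:0 and longer esters to establish that you could see traces. Then report total amount and longest chain as separate results. Claim extension only for a longer product that every control lacks, and reproduce it in a second diploid.

If you still end at 28:0, write "no extension detected" and list the promoters, media, times and hosts. GPD does not guarantee success.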